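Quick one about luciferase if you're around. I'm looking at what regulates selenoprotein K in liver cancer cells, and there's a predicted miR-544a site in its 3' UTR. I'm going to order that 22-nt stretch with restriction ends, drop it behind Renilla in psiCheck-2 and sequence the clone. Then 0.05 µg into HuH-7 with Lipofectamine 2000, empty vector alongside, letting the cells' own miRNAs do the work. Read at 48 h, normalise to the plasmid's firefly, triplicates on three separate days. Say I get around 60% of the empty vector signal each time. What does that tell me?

Normalising to firefly on the same plasmid largely removes differences in transfection and cell number, so a repeated value of 60% means the insert lowers Renilla output by about 40%.

One possibility is that any insertion would do this. However, the cloning site lies after the Renilla stop codon and is designed to accept inserts. An extra 22 nucleotides changes neither the protein nor the promoter, and barely changes transcript length. Neutral inserts might shift the ratio by roughly 10 to 20% in either direction, but a consistent 40% loss from length alone is unlikely. The sequenced clone can also be checked for an accidental polyadenylation signal, splice site or AU-rich element. The drop is a plausible size for repression through one good miRNA site, and the low plasmid dose helps avoid swamping endogenous regulators.

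The more relevant limit is the identity of the repressor. The assay samples every miRNA and RNA-binding protein in HuH-7, and the insert or its junctions could match another seed. For miR-544a to account for the effect, it must be reasonably abundant in these cells, which the prediction alone does not establish. The isolated site may also be more accessible than it is in the native UTR.

The result would therefore show that this stretch acts as a repressive element in the HuH-7 reporter, consistent with an endogenous miRNA recognising the predicted site. That is a sound first positive, although it does not yet name miR-544a or demonstrate control of selenoprotein K itself. A seed mutant should restore the signal, and a miR-544a inhibitor should relieve repression of the wild-type construct only, while a mimic should deepen it. Measuring miR-544a, then endogenous selenoprotein K after inhibitor or mimic treatment, would connect the reporter to the gene.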